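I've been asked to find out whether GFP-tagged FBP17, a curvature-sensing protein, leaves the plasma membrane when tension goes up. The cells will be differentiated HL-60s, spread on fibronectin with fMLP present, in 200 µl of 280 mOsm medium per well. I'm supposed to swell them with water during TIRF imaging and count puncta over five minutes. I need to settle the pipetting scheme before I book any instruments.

Most people would add 200 µl of water and assume the tension went up. But at the resulting 140 mOsm, cells prepared like mine remain polarized with no detectable gain in tether force. At 70, force climbs and polarity disappears. Puncta that stay put could simply mean I hadn't raised tension. Not every lab gets the same answer, so I'll book the AFM first and measure force before, immediately after and five minutes after adding 200 or 600 µl, with constant fMLP and an isotonic comparison. I'll count puncta at a dose that measurably increases force.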